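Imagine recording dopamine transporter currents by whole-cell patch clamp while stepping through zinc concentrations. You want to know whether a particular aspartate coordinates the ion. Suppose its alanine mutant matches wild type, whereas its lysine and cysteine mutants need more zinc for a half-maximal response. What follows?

Occupancy is [Zn]/([Zn] + Kd), and mutation multiplies Kd by exp(ΔΔG/RT). Because ΔΔG includes indirect effects, and current also depends on transporter cycling, shifted potency need not imply contact. Indeed, in this transporter's uptake assays, lysine and cysteine lower potency severalfold at an alanine-tolerant probable nonligand. Assume currents share that ambiguity, which stable simulations cannot resolve.

Contact therefore needs independent evidence. Since labs' results differ, measure your aspartate's distance to zinc in an experimental structure. Unless it is about 2–2.5 Å, leave it unassigned and record alanine mutants of other candidates.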